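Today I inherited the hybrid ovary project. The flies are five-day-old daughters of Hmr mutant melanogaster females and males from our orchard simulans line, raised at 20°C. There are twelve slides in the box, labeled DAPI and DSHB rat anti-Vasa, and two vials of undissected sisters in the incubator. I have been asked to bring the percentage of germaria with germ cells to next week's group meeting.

I could count the slides tomorrow, but what would a blank tip mean? That antibody cannot see simulans Vasa, and up through stage 3 that may be all the Vasa these hybrids have. I could only write "no detectable melanogaster Vasa." Glowing older chambers wouldn't help, and neither would a whole-ovary Western, because the melanogaster protein turns up later.

So I need the sisters, and above all I need an antibody that sees both proteins. I'll try our rabbit polyclonal on germaria from the two parental stocks before spending any hybrids. If both stain, I'll score with it, setting exposure on the hybrid tips since they may be dim.

I can't assume the orchard line behaves like other fathers, as the delay is barely characterized. I'll put the rat antibody in another channel and record what share of rabbit-positive germaria it misses. I also want alpha-spectrin, since spectrosomes or fusomes would expose germ cells in a supposedly vacant tip.

For the meeting, I'll give occupied over total germaria, name the serum, and say whether I mounted only developed ovaries.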